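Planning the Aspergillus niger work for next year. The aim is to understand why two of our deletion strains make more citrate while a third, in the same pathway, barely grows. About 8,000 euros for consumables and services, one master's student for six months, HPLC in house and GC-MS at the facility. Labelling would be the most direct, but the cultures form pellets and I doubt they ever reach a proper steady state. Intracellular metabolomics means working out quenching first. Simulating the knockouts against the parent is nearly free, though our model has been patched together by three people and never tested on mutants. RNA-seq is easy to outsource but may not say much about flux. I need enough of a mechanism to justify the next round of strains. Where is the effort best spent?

I'd put most of the effort into quantitative physiology with your HPLC, then use the model to choose one targeted GC-MS experiment.

1. Spend months one to three and about 2,500 euros on time courses of all four strains, with four independent cultures each. Measure dry weight, sugars, citrate, oxalate, gluconate and polyols. Rates and yields will distinguish faster uptake from carbon diverted from biomass or by-products. Standardize inoculum, pH and manganese, and record pellet size, since morphology alone can change citrate output.
2. In parallel, allow 1,000 euros for the sick strain. Check an independent transformant or complement it, then try other carbon sources and pathway products. Rescue by a supplement suggests a missing precursor, while failure leaves toxicity, energy limitation or poor uptake.
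3. Give the model three weeks. Check mass balances, gene rules and free ATP production, then see whether it reproduces the mutants. If it cannot, reason from the pathway map.
4. Use months four and five and 3,000 euros to measure metabolites around the deleted steps. Pellets suit rapid filtration into liquid nitrogen, but pilot the washing early because extracellular citrate can swamp the internal pool.

Keep the remaining month and 1,500 euros for repeats and testing one prediction. Labelling becomes worthwhile if two routes remain that predict different labelling of secreted citrate, a comparison that needs no strict steady state. Choose RNA-seq only if the results suggest altered regulation or transport.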